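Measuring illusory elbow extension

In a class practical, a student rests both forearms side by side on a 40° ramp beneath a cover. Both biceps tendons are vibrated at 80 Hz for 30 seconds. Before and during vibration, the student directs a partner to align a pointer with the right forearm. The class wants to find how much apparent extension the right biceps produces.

Turn the left forearm outward by about 90°, keeping its elevation, before measuring. Asking about one arm does not exclude the other: with parallel forearms, left vibration shrinks the right arm's illusion by roughly a fifth, or 2–3°, probably because the brain compares their spindle signals. Outward rotation largely removes this influence. Calculate the illusion as baseline minus vibrated judgement, in degrees above horizontal. The expected size rests on limited evidence, so check it by running both postures with the left vibrator on and off, always vibrating the right.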